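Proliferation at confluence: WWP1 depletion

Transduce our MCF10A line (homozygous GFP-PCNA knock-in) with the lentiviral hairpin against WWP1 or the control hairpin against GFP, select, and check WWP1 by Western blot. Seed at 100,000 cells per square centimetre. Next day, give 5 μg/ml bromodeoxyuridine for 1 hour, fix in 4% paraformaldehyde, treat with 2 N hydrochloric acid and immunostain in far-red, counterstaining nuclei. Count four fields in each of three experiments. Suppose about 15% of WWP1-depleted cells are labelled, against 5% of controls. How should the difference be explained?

The tempting reading is that WWP1 helps enforce contact inhibition, so depleting it lets confluent cells enter S phase. That depends on 5% being the normal labelling rate, and here the control hairpin has a real target. In a GFP-PCNA knock-in, GFP and PCNA are encoded on the same mRNA, so a hairpin against GFP destroys the PCNA message too. Because the line is homozygous, there is no untagged allele to compensate.

PCNA is the sliding clamp needed for DNA replication, so substantial depletion should reduce bromodeoxyuridine incorporation and could readily produce a threefold gap. Selection may favour cells with weaker knockdown, but would not make them a normal baseline. The main escape would be a hairpin that does not match your GFP variant, which you can check from the sequences. Your planned checks would miss the problem, since the blot looks only at WWP1, and the acid treatment largely destroys GFP fluorescence, hiding any dimming in the controls. Nor is 15% obviously high for MCF10A only a day after dense seeding, when arrest may be incomplete.

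The WWP1 hairpin could also silence unintended genes. That is possible with any single hairpin, but it would have to triple labelling, and off-target effects more often impair growth. It is a much less likely explanation than the direct targeting of PCNA.

The difference is most likely due to suppressed DNA synthesis in the controls through PCNA knockdown, and it cannot be credited to WWP1. Blot the existing lysates for GFP-PCNA alongside untransduced cells, then repeat with a scrambled or luciferase hairpin that has no target in this line. I would expect those controls to label nearer 15%. If WWP1-depleted cells still exceed them, confirm that remaining effect with a second hairpin or a rescue.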